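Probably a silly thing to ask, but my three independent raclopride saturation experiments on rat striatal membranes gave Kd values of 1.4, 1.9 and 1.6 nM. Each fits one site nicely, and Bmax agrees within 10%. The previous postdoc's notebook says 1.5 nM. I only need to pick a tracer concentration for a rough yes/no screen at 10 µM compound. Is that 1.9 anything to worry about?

No, 1.9 nM is ordinary experimental scatter. Your three values average 1.6 nM with a standard deviation of about 0.25 nM, which is very good agreement and matches the notebook. Keep all three and go ahead.

I'd use 2 nM [³H]raclopride. That occupies 59% of sites if Kd is 1.4 nM and 51% if it is 1.9 nM, a difference that won't matter for a yes/no screen. With a cutoff of 50% inhibition of specific binding at 10 µM, you'll pick up competitive compounds with a Ki of roughly 4.5 µM or better.

Keep the buffer and incubation conditions from your saturations, and match the DMSO in your total and nonspecific wells to the compound wells.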